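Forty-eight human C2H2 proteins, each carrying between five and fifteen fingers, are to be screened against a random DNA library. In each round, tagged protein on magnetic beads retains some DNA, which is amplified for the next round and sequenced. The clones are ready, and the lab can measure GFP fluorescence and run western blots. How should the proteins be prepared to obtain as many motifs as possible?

Express them as eGFP fusions in coupled wheat germ transcription-translation reactions, and assess each by its enriched motif.

The reasoning starts with enrichment. If a target sequence is retained r times as efficiently as background, its relative abundance grows roughly as rⁿ over n rounds, until saturation. Protein that cannot bind specifically gives r near 1, however much coats the beads. Therefore:

P(motif) = P(expressed) × P(specific binding, given expression) × P(detection, given both).

Fluorescence and blots address only the first factor, because GFP can glow and a chain can have the right length while its fingers select nothing. Human origin does not guarantee the other factors. Wheat germ might offer eukaryotic folding without competing human chromatin, although that explanation is unproven.

The overall probability has to come from experience: roughly a half for wheat germ, a sixth for HEK293 lysate and a tenth for E. coli-based translation. For 48 proteins, plan on about 24, 8 or 5 motifs. These estimates are loose, so check them by running matched constructs, including known binders, in one batch and counting reproducible motifs. Keep lysate for rescue.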